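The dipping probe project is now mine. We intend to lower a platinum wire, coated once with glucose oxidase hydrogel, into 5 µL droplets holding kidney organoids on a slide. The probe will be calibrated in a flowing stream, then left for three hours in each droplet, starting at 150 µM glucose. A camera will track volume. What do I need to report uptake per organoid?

Numbers taken straight from the stream calibration would show too much glucose remaining. A stream carries off the enzyme's hydrogen peroxide, whereas a droplet keeps it around to generate extra current. My priority is therefore a second wire, coated without enzyme, plus organoid-free droplets in every session.

Should that wire carry a sizeable signal, a two-species model is worth attempting. I'll fit volume to V(t) = V0 − E·t, scale baseline-subtracted current by V(t)/V0 and fit a·exp(−kP·t) + c·exp(−k·t). Tentatively, the larger constant is glucose loss, k, and the smaller is peroxide clearance. Complex exponents make a fit unusable.

The probe consumes glucose too. For half-efficient peroxide collection, its rate constant is roughly the calibration slope divided by the product of Faraday's constant and V0. Subtracting that from k leaves kS, and uptake is kS·C0·V0·exp(−k·t) for starting concentration C0.

A steeper fall with a larger organoid could involve transport delays, peroxide breakdown by cells or, likeliest of the three, greater glucose use. I'll assay sister droplets hourly and report the assay's uptake if my curve misses those points.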